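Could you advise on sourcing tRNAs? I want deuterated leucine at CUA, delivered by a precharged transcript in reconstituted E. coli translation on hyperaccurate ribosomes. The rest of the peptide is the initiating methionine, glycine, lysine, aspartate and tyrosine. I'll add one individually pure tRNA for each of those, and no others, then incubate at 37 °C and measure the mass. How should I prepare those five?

People usually ask whether the ribosome will accept the unusual residue, but yours is simply heavy leucine. A better question is whether you can mix strong and weak users of the same apparatus, since the strong may displace the weak wherever both can bind.

That happens when leucine codons are split among a mixture of native and transcribed tRNAs. The native CUG reader, probably aided by its modifications, intrudes on CUA through a third-position C:A pair, which hyperaccurate ribosomes tolerate although they reject G:A. Such experiments are cleaner with every competing tRNA transcribed.

Your transcript, however, has no competing isoacceptor. Each of the other five tRNAs serves codons differing from CUA at two or more positions, so there is no contest to even out. Use ordinary purified native tRNAs for all five, at your usual concentrations, and add the charged transcript as planned.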